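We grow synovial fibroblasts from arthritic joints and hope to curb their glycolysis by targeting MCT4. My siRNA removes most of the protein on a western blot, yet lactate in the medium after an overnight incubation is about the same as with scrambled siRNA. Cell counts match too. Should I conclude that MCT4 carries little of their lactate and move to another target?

Lactate efflux is permeability multiplied by driving force, so fewer transporters can carry the same load once internal lactate rises. Your blot cannot tell you how much permeability remains, especially if another isoform has increased.

Measure it on the day of the output assay:

1. Equilibrate cells carrying a calibrated ratiometric pH dye in 30 mM lactate for five minutes, then switch quickly to lactate-free solution.
2. Calculate efflux as the initial slope of intracellular pH (pHi) times separately measured intrinsic buffering capacity.
3. Obtain permeability as efflux/([H⁺]in × 30 mM × 10^(pHi − loading pH)).
4. Sample lactate across 16 hours at matched density, volume and starting pH, with strong buffering. Track pHi and medium pH, since slight acidification slows glycolysis and can imitate an export bottleneck.

Lower permeability with an unchanged late slope means MCT4 contributes but the cells compensate. Unchanged permeability means you haven't effectively restricted export.

Evidence for compensation is limited and mixed, and lactate itself slows glycolysis in mouse T cells. Check your fibroblasts' tolerance by adding L-lactate at matched pH.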